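A food microbiologist who obtains the same Listeria typing bands twice will reasonably assume that the serotype is secure. But the bands report genes that merely tend to accompany a serotype. Through gene gain or loss, some 4b and 1/2a strains reproducibly give the 1/2b pattern and are counted under that name.

A histologist may be equally confident that CD4-stained lymphocytes are T cells. That rule, imported from mice, fails in rat spleen, where a broad band of B cells also stains. Both workers have carried an identification rule beyond the material that justified it.

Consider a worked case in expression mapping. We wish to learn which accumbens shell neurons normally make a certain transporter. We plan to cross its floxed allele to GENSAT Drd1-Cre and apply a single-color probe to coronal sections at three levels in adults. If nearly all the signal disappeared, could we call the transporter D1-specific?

Identity is here inferred from one criterion, and whatever else meets that criterion will inherit the wrong name. Disappearance under Drd1-Cre serves as the band pattern or stain, and D2 neurons risk being misnamed. This driver can take a floxed mRNA out of most shell D2 neurons as well, although the evidence comes from a single gene and the mechanism is unproven. A transporter made by both types could thus appear exclusive to D1.

The conclusion requires independent identification. Add Drd1 and Drd2 probes, and process Cre-negative, conditional and germline-null brains together. Judge both populations against the null, in which about 20% of cells may register despite lacking the targeted exons. If Cre-negative D2 neurons clearly exceed that background, they express the gene, however empty they look in the conditional.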